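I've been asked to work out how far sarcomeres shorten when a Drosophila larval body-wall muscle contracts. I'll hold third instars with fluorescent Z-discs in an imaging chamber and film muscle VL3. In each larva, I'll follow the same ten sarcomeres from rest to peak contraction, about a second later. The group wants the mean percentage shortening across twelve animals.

Do I need to account for how big these larvae are? Resting sarcomere length in this muscle goes up with larval size, and very likely does so within the third instar. That would concern me if I were comparing separate groups, such as a small mutant and a larger control. Since labs get differing results, I would then check the slope against fibre length in my own controls and see whether matching was needed.

Here, though, both readings come from the same ten sarcomeres, a second apart. The animal has neither grown nor meaningfully aged, so its size cannot produce the change. Any shortening of the fibre is part of the contraction, and adjusting for it would remove what I'm trying to measure.

What I do need is a properly relaxed starting frame and the same Z-discs in focus throughout. For each larva, I'll calculate 100 × (resting length − contracted length) / resting length. I'll go ahead with the ordinary paired measurement and report the mean and confidence interval across the twelve animals.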